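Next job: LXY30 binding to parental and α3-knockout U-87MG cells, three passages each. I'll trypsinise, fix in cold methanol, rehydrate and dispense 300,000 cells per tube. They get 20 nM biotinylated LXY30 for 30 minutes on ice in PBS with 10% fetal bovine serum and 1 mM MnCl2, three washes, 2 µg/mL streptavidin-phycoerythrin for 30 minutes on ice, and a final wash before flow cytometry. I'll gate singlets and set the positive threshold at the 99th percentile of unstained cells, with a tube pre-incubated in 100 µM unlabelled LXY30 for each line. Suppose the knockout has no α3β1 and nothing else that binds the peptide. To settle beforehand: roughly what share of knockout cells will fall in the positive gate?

Consider what your cells are like by the time the reagents arrive. Cold methanol has extracted their membrane lipids and precipitated their proteins in place, leaving the interior accessible. That includes the mitochondrial carboxylases, which carry covalently attached biotin regardless of α3. The peptide washes out of the knockout, but streptavidin-phycoerythrin then has 30 minutes to enter and bind this biotin essentially irreversibly.

Ordinary stickiness of the conjugate would be minor on intact cells, and serum helps to limit it. Endogenous biotin is a much larger problem. Some thousands of phycoerythrin molecules per cell can clear an unstained threshold, and there are probably hundreds of thousands of biotin sites or more. Your unstained cells never meet the conjugate, so the gate makes no allowance for this.

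Expect most knockout cells to be positive, plausibly 90% or more, rather than 1%. Unlabelled LXY30 will not compete that signal away. The parental cells may look much the same, especially as methanol can destroy the integrin conformation that the peptide needs.

I would stain live, gently detached cells on ice, exclude dead cells with a viability dye, and fix afterwards only if necessary. Set the gate on a streptavidin-phycoerythrin-only tube for each line, which should bring the knockout near 1%.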